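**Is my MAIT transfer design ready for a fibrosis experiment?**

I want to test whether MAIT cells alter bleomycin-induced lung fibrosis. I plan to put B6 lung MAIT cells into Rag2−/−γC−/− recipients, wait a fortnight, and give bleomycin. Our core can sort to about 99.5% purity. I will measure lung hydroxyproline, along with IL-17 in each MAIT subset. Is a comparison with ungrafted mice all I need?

**Best answer**

Add two early doses of anti-CD4 plus anti-CD8 after transfer. Even at your purity, expect conventional T cells to make up close to a tenth of the graft by the time you give bleomycin. You couldn't then credit a collagen difference to MAIT cells alone.

You might expect this to wreck your subset comparison by leaving only double-negative cells. In fact, the established graft still contains CD4+ and CD8+ MAIT cells too. Final MAIT frequency changes little, while conventional T cells fall below detection.

Here is a working recipe, though not necessarily the best possible one.

1. Give your B6 donors 10^6 CFU of the Salmonella vaccine strain BRD509 intranasally to expand MAIT cells. Harvest lungs a week later.
2. Sort live cells that are CD45+, CD3+ and MR1–5-OP-RU tetramer+, and transfer 10^5 per mouse intravenously.
3. On day 2, and once more on day 5 or 6, give 0.1 mg each of GK1.5 (anti-CD4) and 53.762 (anti-CD8) intraperitoneally.
4. Give bleomycin two weeks after transfer. Don't keep dosing antibody, as subset preservation isn't established for longer courses.

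Pilot this by sharing one sort between treated and untreated recipients. At two weeks, and at your planned harvest, check for tetramer-negative T cells and count each MAIT subset in absolute numbers. Nobody knows why the coreceptor-positive subsets remain, and a graft could lose cells yet still be almost entirely MAIT by percentage. If CD4 or CD8 staining vanishes, exclude masking by leftover antibody first.

You also need mice given antibodies but no cells. The antibodies alone have no apparent effect on these hosts' weight loss or survival in Legionella infection, but that doesn't cover hydroxyproline.

If the pilot shows residual contaminants, tighten the sort or depletion. If a subset shrinks, you can try changing the dosing, or report the shift. Otherwise, run the fibrosis experiment with treated grafts and measure IL-17 in all three subsets.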